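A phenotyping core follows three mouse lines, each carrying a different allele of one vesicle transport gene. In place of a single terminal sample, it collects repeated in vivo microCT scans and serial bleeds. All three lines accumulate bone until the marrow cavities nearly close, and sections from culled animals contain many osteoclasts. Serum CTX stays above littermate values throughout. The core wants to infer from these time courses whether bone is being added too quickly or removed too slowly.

Measure resorption per osteoclast directly in each line, growing mutant and littermate cells from spleen because the marrow is closing. The reason follows from how CTX arises.

At any bleed, approximately, CTX ∝ N × r / k, where N is osteoclast number, r is resorption per cell, and k is clearance. Lowering r leaves extra bone, whose surface can carry more osteoclasts, so N grows. This probably explains why CTX can reach two to three times normal while cells barely resorb. Repeated bleeds only remeasure the same product.

Likewise, TRAcP 5b ∝ N × s, where s is secretion per cell. With clearance unchanged, CTX/TRAcP 5b ∝ r/s. A transport defect can lower both terms, so this poorly validated ratio may hide it.

Culture makes N countable. Differentiate splenocytes from about six mice per genotype with M-CSF and RANKL on bone slices. For each mouse, calculate r = resorbed area / multinucleated TRAP-positive cells in parallel wells.

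Compare the confidence interval for r(mutant)/r(wild type) with a margin preset from wild-type variability. An interval below it means defective resorption, and one spanning it needs more animals. One above it means intrinsically functional cells, although excess formation still needs evidence such as calcein labeling.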